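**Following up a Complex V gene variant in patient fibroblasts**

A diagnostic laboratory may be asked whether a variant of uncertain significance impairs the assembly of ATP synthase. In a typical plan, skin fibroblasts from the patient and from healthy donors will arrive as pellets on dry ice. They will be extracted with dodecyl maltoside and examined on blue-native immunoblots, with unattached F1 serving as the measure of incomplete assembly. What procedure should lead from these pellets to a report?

A report that rests on free F1 requires the same extract to be examined by two methods. In HeLa S3 cells and some other frozen mammalian material, dodecyl maltoside extracts can show an F1 band that may be a product of blue-native conditions. Whether patient fibroblasts behave likewise must be checked, since genuine free F1 is also possible.

Run each extract by blue-native and high-resolution clear-native PAGE side by side, applying the same protein load, between 5 and 10 µg, to 3–12% gradient gels topped with 3% stacking gels. Simply leaving out Coomassie does not reproduce the clear-native method. Its cathode buffer must also contain mixed anionic and neutral detergents, and its samples receive one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Detect ATP5A, as free F1 is invisible to an Fo antibody, and express F1 relative to holoenzyme.

Where the two methods agree, the band points to the specimen or its freezing and extraction, and should be judged against identically handled donor cells. Where clear-native gives a smaller share, suspect a blue-native artefact and try the complete clear-native method first for comparing patient and donors.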